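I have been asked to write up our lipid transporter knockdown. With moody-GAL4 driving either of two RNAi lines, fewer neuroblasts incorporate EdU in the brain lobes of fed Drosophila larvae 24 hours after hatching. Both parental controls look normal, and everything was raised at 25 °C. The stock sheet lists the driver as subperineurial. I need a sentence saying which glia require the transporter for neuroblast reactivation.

A knockdown acts wherever its driver is expressed, and in brains this young, moody-GAL4 reaches almost half of the neuropil glia along with most subperineurial glia. Either or both could explain my result. The second hairpin cannot settle this because it shares the driver.

Those proportions rest on limited evidence, so I will count in our stock. I will cross it to UAS-histone-RFP, keep our age, food and temperature, stain for Repo and image entire lobes. With the RFP channel hidden, I will classify each glial nucleus by position and morphology. Then I need the labeled fraction of each subtype, and the fraction of all labeled nuclei that are subperineurial.

If the pattern holds, I will write, "The transporter is required in moody-GAL4-expressing cells, which here include subperineurial glia and some neuropil glia." The latter are only candidates. To argue for a subperineurial requirement, I would need the EdU defect to persist when a verified GAL80 line spares the neuropil glia.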